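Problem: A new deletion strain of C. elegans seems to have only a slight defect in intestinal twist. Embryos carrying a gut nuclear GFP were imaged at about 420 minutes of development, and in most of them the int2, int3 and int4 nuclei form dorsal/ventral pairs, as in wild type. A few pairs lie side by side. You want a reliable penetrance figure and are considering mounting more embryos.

The usual response is to count more nuclei, but nuclei can lie dorsal and ventral inside cells that remain left and right. An almost fully penetrant defect can therefore look slight at any sample size.

Cross in a gut membrane reporter and a general membrane reporter of another colour. Take confocal stacks at 395–440 minutes and reslice across each ring. Draw the midline from the ventral neurons to the hypodermis between the dorsal muscle quadrants, then find both boundaries between the ring's two cells.

Count a ring as rotated only if both boundaries have travelled the same way, leaving one cell dorsal and one ventral. Boundaries still near the midlines mean failure, wherever the nuclei sit. One shifted edge is insufficient. List three- or four-cell second rings separately as intercalation failures.

To detect reversals, follow cells every eight minutes from before 340 minutes. The original right cell should pass dorsally, clockwise from the anterior. Include stage-matched wild type, and confirm that unc-6 embryos show nearly universal int3 and int4 failure.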